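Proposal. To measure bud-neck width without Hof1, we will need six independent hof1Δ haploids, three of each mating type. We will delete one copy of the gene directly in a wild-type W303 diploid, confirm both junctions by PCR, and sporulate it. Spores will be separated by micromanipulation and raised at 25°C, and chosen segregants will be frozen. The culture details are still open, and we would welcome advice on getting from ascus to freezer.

Review. Many readers would fear suppressors inherited from a sick parent, but making the deletion in a diploid, beside an intact copy, avoids that period of selection. My concern is that you have fixed the temperature for a delicate strain and left its food to habit. How much warmth a mutant can bear may change with what it grows on, and the medium that suits healthy cells best need not suit it at all.

In a yeast laboratory, habit means YPD. On that medium at 25°C you should expect to lose all your W303 hof1Δ spores and collect only their wild-type sisters. Even mutants obtained by another route grow extremely slowly on it, so the later steps are also at risk.

Please specify synthetic complete glucose medium, on which most of these spores form colonies at 25°C. This is an empirical finding, with no established mechanism. Use nonselective plates with 2% glucose and full supplements, including the adenine, uracil, histidine, leucine and tryptophan that W303 requires. Dissect onto them directly and start with four to seven days of incubation, avoiding 30°C, where the spores fail even on this medium. Choose six typically small segregants, since unusually vigorous ones may have adapted, and freeze them promptly. The patches, mating-type tests and cultures for freezing should all use synthetic medium at 25°C.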